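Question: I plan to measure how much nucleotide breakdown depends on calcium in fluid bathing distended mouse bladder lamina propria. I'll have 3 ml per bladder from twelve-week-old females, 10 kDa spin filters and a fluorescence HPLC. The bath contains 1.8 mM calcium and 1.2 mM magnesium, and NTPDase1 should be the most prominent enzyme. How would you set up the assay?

Best answer: "Breakdown" covers a chain of reactions shared among several enzymes. Changing a cofactor can push neighbouring links in opposite directions, while a shortcut keeps the end product coming. If you simply supplied ATP and measured AMP, you might wrongly decide that calcium does nothing.

In this preparation, chelating calcium while keeping magnesium can accelerate ATP hydrolysis and stop ADP hydrolysis, which NTPDase1's properties wouldn't predict. ADP accumulates, yet AMP still forms, possibly through direct cleavage by ENPP enzymes. Not every lab finds the same, so test each step yourself.

Collect in normal buffer and remove the tissue. Concentrate to 80 µl, wash twice with either normal buffer or calcium-free buffer containing magnesium and 5 mM EGTA, and make up to 200 µl. Run separate reactions with 2 µM etheno-ATP and etheno-ADP at 37°C. Sample every two minutes for ten minutes, then less often up to an hour, and compare whole curves.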